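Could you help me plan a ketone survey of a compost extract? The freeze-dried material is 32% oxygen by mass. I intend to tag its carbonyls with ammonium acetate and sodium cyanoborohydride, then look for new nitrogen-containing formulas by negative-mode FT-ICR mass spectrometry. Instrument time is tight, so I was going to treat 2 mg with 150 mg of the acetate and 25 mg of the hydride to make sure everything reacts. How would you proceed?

I would use less reagent and bracket the dose. Labeling of natural organic matter can peak and then decline, and your amounts, about 50/10 equivalents per sample oxygen, could halve the nitrogen-containing signal. The cause is unknown and the evidence is narrow, so find the peak for your compost.

Your oxygen content is 2 × 0.32 ÷ 16 = 0.04 mmol. Dissolve 2 mg in 1 mL of anhydrous methanol under argon, add 31 mg of ammonium acetate, and follow after 30 minutes with 5 mg of cyanoborohydride. That is 10/2 equivalents. Also prepare 2/0.4, 50/10 and replicate reagent-free controls.

Stir for 48 hours at room temperature and evaporate. Redissolve at pH 2 in a fume hood, since hydrogen cyanide can evolve, and perform solid-phase extraction. Keep the dose where nitrogen-containing signal and extracted nitrogen are both highest, then search for gains of 1.0316 Da per ketone against the controls.

If you need more conversion, stir for a week and accept poorer carbon recovery. Either way, report an approximate lower bound that includes any aldehydes.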